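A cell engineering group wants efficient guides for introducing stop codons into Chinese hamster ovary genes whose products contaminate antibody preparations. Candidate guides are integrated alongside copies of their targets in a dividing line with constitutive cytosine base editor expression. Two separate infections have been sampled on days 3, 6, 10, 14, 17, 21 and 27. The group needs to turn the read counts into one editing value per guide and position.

Start with what a read represents, which is one cassette drawn from the population on harvest day. Let A cells have active editor, let a fraction e of them be edited, and let I cells be inactive and unedited. The expected edited fraction is

f = eA / (A + I) = e / (1 + I/A).

Permanent edits make e rise, though ever more slowly. If activity hinders division, I/A grows exponentially, and f eventually falls. Cultures in which I/A grows differently also move apart. Multiplying both A and I by ten changes nothing, so greater coverage cannot rescue the last harvest.

The useful samples therefore lie around the top of the curve. Plot mean C-to-T editing at positions 4–8 by day, and find consecutive harvests near the maximum where infections and adjacent days correlate well. These estimate nearly the same f, so their counts can be added. For each guide and position, calculate Σ edited reads / Σ total reads within each infection, and compare infections before merging.

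Expect roughly days 10–17, with a possible decline from three weeks. That timing comes from one human line, and the growth cost is unproven, so retain later hamster samples if they stay stable.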